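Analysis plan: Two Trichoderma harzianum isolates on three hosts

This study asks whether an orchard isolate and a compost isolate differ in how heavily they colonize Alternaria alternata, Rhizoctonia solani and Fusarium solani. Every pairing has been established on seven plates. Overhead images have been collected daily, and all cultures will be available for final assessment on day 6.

Use Trichoderma DNA copies per pathogen colony as the primary outcome. Coverage will be secondary because it misses dense overgrowth and invasion beneath the colony. Collect all mycelium inside the pathogen's margin, right down to the agar, then weigh, homogenize and extract a weighed subsample. Perform absolute qPCR with specific primers for a target present once per genome in both isolates. Calculate totals as standard-curve copies × dilution factor × (elution volume/template volume) × (harvest mass/subsample mass). Compare log10 totals within each host, with the plate as the unit of replication.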